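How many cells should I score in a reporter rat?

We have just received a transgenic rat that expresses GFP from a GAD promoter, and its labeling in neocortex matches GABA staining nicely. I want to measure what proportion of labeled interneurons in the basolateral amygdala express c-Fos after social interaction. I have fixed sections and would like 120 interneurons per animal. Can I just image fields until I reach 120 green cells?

First establish what is green in that nucleus, because good specificity in neocortex does not guarantee it elsewhere. A mouse GAD65-EGFP line that is interneuron-selective in cortex appears to label many principal neurons in the basolateral amygdala, around a third of its green cells. That estimate is tentative and cannot be transferred to your rat, but any similar labeling would let excitatory c-Fos responses pass as inhibitory ones.

Stain sections from several rats for CaMKII as well as interneuron markers, preferably backed by Slc17a7 and Gad1 in situ hybridization. An inhibitory panel alone would leave principal cells looking like unclassified interneurons. Work out p, the fraction of examined green cells carrying the excitatory marker, and image at least 120/(1 − p) green cells per rat.

Keep identity markers in the c-Fos experiment so that you can classify cells individually. Give separate results for interneurons, principal cells and uncertain cells, and see whether adding the uncertain ones alters your answer. If your excitatory fraction falls far below p, recheck your scoring and field selection.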